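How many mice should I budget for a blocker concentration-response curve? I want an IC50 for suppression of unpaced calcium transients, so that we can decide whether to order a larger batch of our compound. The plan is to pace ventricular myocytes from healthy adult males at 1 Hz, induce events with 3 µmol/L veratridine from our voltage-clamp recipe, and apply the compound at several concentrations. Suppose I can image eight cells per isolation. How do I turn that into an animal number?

Settle the veratridine dose first, because your budget depends on how many cells finish the recording. In intact, paced mouse myocytes, 20 nmol/L produces unpaced transients within minutes. Larger doses appear to overload cells with calcium irreversibly. At 3 µmol/L you risk fitting a curve to damage that no blocker could reverse, and extra mice would not fix that.

Put a few separate cells from the same isolations through vehicle, 20 nmol/L or 3 µmol/L for as long as a complete run would take. Tally unpaced events and hypercontracted cells, and choose a dose that holds events above vehicle with the cells surviving.

Then pilot the assay in cells with regular, event-free baselines. Record baseline, veratridine, veratridine plus compound, and veratridine alone again. Give each treatment more than two minutes, image at 20 Hz, and count off-stimulus peaks in the last 50 seconds.

The share of cells that respond isn't established, so don't assume eight usable cells per heart. Base your animal number on the pilot's usable yield and its variation between cells and between mice.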